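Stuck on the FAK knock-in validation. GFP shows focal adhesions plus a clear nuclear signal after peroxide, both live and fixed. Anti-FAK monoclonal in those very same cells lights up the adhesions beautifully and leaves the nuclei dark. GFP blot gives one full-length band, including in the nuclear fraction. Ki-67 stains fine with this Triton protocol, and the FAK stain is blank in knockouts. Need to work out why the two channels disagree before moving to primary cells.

My best bet is that the monoclonal's epitope is hidden in nuclear FAK by a binding partner, conformational change or modification. Your controls argue against free GFP, a fixation artefact and poor nuclear access. The knockout establishes specificity, but not that the antibody sees every FAK pool.

1. Check where the clone binds, then stain with an antibody against a distant region, or a polyclonal. This is the quickest test, and nuclear staining would strongly support masking. Nuclear FAK binds partners through its FERM domain, so try a C-terminal antibody if yours binds there.
2. Try exposing the epitope with methanol for 10 minutes at −20°C, or citrate retrieval after PFA (10 mM, pH 6, 95°C, 10 minutes). Include anti-GFP, as these can destroy GFP fluorescence.
3. Probe your nuclear fraction with the monoclonal. Detection after denaturation favours masking. If it misses the band but detects a matched amount of cytoplasmic fusion, suspect a modification and try lambda phosphatase.

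The less likely possibility is that nuclear FAK is below the stain's detection limit. Overexpose the adhesions and compare the nuclei with identically imaged knockouts.

Before moving to primaries, run the successful stain on untagged parental cells with and without peroxide, alongside knockouts, to confirm that the tag isn't driving accumulation. If no stain works, use fractionation with lamin B1 and tubulin controls.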